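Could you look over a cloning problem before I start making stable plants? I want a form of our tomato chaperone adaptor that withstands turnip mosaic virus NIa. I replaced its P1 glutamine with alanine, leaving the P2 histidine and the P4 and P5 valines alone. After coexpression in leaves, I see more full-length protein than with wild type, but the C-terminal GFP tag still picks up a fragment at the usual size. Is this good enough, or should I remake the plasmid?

Hold off on transformation, and plan on replacing the histidine with alanine as well. A perfectly correct plasmid could give that blot. Your alanine has probably provided the small P1′ residue for a cut one position earlier, anchored by the spare valine. Here is how I would proceed.

First, lay out the mutant residues between P8 and P3′. Move the cleavage point back by one and two positions, then forward by one and two. At each stop, ask whether P4 is valine and P1′ is alanine, serine, threonine or glycine. Do not dismiss a match for lacking glutamine, because NIa sometimes tolerates other P1 residues. A basic P2 or an asparagine at P6 makes a match more worrying.

Second, act on the match you already have. One position back, your P5 valine reads as P4, histidine as P1 and alanine as P1′. Build the P2/P1 double alanine version, and inspect it the same way in case the added alanine opens another register.

Third, add an N-terminal tag to the wild type and both mutants, keeping the GFP. Cleavage products can differ greatly in stability, so you want to see both ends. Test all three together with active and catalytically dead protease, and load separately expressed fragments as size references. If your band also appears with dead protease, investigate ordinary breakdown in the leaf.

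Fourth, choose the construct by the disappearance of protease-dependent fragments. Extra full-length protein may only mean slower cutting. The familiar fragment size is also uninformative about a one-residue shift, which you would need terminal sequencing or mass spectrometry to detect.

This explanation is plausible but unmapped, and experience with the fix is slight. Get the transient result before investing in stable lines, and test afresh if you move to plum pox protease.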